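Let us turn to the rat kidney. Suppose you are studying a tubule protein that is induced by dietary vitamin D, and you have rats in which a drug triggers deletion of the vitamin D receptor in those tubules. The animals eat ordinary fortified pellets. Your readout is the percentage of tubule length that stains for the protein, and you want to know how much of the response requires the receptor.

Most of you would delete, wait and stain. But think about what those pellets have been doing. They have kept the gene on throughout life, and removing a receptor does not remove what it has already helped to make. Weeks later, you might see that leftover signal and wrongly announce a second pathway.

So remember the order: withhold, delete, restore. Rear the animals without vitamin D, beginning early because the body stores it, and support their calcium balance and health. Once you know the target is low, delete the receptor and confirm that it is gone. Finally, give the vitamin back. Intact littermates should regain their staining, while knockouts reveal how much can be induced without the receptor.

Measure each genotype's response against companions that stayed depleted. Dependence equals one minus the ratio of the knockout response to the control response.

I cannot give you a validated timetable for this tissue. First show that withdrawal lowers your protein and that refeeding fully restores it. And claim only what you tested, which is induction, because established expression may be sustained differently.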